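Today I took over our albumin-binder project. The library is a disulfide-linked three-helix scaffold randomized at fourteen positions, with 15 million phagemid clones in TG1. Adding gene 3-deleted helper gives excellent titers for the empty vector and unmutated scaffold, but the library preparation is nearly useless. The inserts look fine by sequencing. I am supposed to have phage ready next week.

The controls tell me the helper works, but neither contains randomized variants. Harmful ones might be riding released phagemids into other cells through F pili. I cannot prove that, though I can mix parent and library cultures and see whether output drops far below the parent's share.

What I need is a producer without pili, with the helper already inside. I will put helper DNA into DH5alpha, prepare electrocompetent cells, and introduce plasmid purified from the helper-free TG1 library. Assuming even abundance, 45 million transformants should preserve roughly 95% of my clones.

Once they recover, I will grow them overnight at 32°C, without baffles, under 50 µg/mL ampicillin for the phagemid and 70 µg/mL kanamycin for the helper. If the supernatant reaches 10^10 units per mL, 1.5 mL gives me 1,000 copies per clone. Sequencing before and after will show whether diversity survived.

I still need TG1 for titering and catching each eluate. After that, I must resist adding helper, and instead extract the plasmids and return to my DH5alpha producers.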